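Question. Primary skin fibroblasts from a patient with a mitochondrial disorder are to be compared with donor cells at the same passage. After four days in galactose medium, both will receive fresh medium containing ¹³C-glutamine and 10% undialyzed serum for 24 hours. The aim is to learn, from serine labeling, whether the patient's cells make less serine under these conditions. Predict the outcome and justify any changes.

Model answer. The design protects a culture condition by labeling only what is already in it. However, being consumed by a cell does not make a nutrient a good source for every pathway. If the branch point receives little label, a restriction beyond it has little signal to reduce.

The branch point here is 3-phosphoglycerate, which glutamine labels poorly in galactose-grown cell lines. Fresh serum will dilute the tracer further with unlabeled glutamine. I suspect that both cultures will show barely labeled serine, so the patient's cells could wrongly be called normal. Primary fibroblasts may differ, and measuring their 3-phosphoglycerate labeling would settle this.

I would pilot a tracer other than the growth sugar, since a defect that develops over days can persist through minutes of glucose. Leave the galactose medium in place, spike in concentrated [U-¹³C₆]glucose, and extract triplicates at 10 and 30 minutes. Choose the lowest dose that labels 3-phosphoglycerate well, and check that patient and donor values are similar. Reduced phosphoserine and serine M+3 fractions would then indicate a downstream block. Because persistence during the pulse is unproven in these cells, also measure unpulsed cultures, where a pre-existing block should show as accumulated 3-phosphoglycerate with depleted phosphoserine and serine.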